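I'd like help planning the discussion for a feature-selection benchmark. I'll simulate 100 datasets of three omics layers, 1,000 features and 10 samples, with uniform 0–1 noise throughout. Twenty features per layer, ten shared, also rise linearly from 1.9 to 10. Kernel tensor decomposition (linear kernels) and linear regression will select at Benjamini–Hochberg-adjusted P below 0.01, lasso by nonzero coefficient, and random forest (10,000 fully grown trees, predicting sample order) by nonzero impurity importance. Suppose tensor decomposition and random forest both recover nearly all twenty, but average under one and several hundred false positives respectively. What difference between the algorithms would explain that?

Let's count how many chances a noise feature gets to be selected. A bootstrap draw from ten samples contains about six or seven distinct ones, so a fully grown tree makes five or six splits. Across 10,000 trees we have roughly 55,000 splits, shared among at most a few thousand features.

Each split considers a random subset of features. If we offer about 30 to 55 candidates and only 2% carry signal, roughly a third to a half of those subsets contain no true feature. Larger subsets do not remove the problem, because in nodes holding two or three samples, noise often separates them as well as signal does. Any such split reduces impurity, and a single use gives a feature nonzero importance. Adding trees therefore lengthens our selected list even as it improves the ranking.

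Tensor decomposition faces a very different rule. With calibrated P values, Benjamini–Hochberg at 0.01 and about twenty true discoveries, we expect roughly 0.2 false ones. We are comparing a threshold designed to limit errors with one that asks only whether a feature was ever used.

Could the forest also be worse at separating signal from noise? With ten samples, a few noise features will track sample order by chance. But our true features rise by 0.9 per step against noise spanning only 1, so they are almost perfectly ordered and should repeatedly win splits. We would expect them near the top, with most false positives forming a long tail of small importances.

So these counts do not establish a difference between the algorithms, and the likeliest explanation is the selection cutoff. We should compare rankings using precision–recall curves or recovery among the top twenty per layer, and give the forest a comparable threshold by permuting sample order to obtain null importances and applying the same correction. Most of its excess false positives should then disappear, and only a remaining gap would call for an algorithmic explanation.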